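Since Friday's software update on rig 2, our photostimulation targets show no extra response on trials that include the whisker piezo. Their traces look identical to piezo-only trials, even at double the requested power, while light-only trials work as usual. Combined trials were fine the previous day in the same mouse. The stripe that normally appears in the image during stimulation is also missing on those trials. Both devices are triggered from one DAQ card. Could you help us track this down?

My best bet is that the update changed how the DAQ outputs are built on combined trials, so the photostimulation command never goes out. The missing stripe suggests that no light is arriving, and working light-only trials clear the laser, alignment and opsin.

Without a mouse, put the stimulation trigger, laser power command, shutter line and piezo command on an oscilloscope. Compare light-only, piezo-only and combined trials, recording through the intertrial interval. These are the possibilities, likeliest first:

1. The piezo waveform overwrites the light waveform, or their tasks conflict. The trigger or power command will stay flat on combined trials. Many cards allow only one hardware-timed analogue output task at once, so look for a suppressed "resource reserved" error. Put both channels in one task and write their waveforms together, at equal lengths.
2. The combined trial settings were reset or remapped. You may find a pulse on the wrong line, zero power or a closed shutter. Compare the configuration with Thursday's and restore the channel assignments and enable flags.
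3. The timing changed. The command will be late, truncated or sent before the stimulation system is armed. Check delay units, sample rate and trigger source, and arm everything before the trial starts.

If all the signals look right, check whether the stimulation software logs the trigger and loads the target pattern. A combined trial with the piezo driver disconnected is also useful, since recovery would point to electrical loading or interference.

If the fix isn't quick, save the current configuration and logs, then roll back the update. Alternatively, play the piezo waveform from a separate function generator triggered at trial start. Before resuming, return the power to its original value, since the doubled setting will now reach the brain, and confirm that the stripe is back.

Flag all combined trials since Friday as probable failed stimulations, and hold off updating other rigs.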